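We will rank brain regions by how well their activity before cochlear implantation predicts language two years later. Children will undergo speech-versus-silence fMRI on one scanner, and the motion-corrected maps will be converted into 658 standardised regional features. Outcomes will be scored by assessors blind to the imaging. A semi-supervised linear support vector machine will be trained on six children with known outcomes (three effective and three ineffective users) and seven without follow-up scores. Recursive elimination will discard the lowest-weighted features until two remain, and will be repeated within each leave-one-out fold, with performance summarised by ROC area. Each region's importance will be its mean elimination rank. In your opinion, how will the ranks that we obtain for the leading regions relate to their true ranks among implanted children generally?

Consider how easily an irrelevant region could win. With three children per group, a pure-noise feature separates the groups perfectly with probability 2 in 20. Among 658 features, you would expect roughly 66 to do so, and far more pairs would. Correlation between regions reduces the number of independent chances, but leaves plenty. A truly predictive region would need an enormous effect to beat them reliably, which is implausible for language two years later.

Your safeguards do little about this. The seven unlabelled children show how features are distributed, but not which ones track outcome. Repeating elimination within folds protects the ROC estimate from leakage, but any two folds share four of their five labelled training children. The same lucky regions can therefore keep winning and look stable.

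Your leading regions will very probably rank much better in your data than they truly do, because they were selected partly for favourable noise. In a large sample, most would fall well down the list, and the best true predictors may be missing from your top few. Treat them as tentative candidates, compare their rank stability with that from the alternative label assignments, and test them in a much larger independent cohort.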